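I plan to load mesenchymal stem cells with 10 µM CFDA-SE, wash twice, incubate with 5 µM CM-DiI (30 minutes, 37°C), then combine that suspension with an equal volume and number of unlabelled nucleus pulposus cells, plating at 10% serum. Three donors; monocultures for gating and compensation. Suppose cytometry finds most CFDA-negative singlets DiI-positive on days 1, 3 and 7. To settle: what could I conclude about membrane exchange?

The obvious reading is that stem cells passed DiI-labelled membrane to the CFDA-negative nucleus pulposus cells. However, my washes come before the CM-DiI, and none follows it. Mixing equal volumes therefore puts the recipients in up to 2.5 µM dye, half the staining concentration. Stem cell uptake and serum binding will reduce that, but cannot be relied on to prevent direct labelling, which would persist through day 7. Unlabelled monocultures never meet this dye, so they would not reveal the problem. I should wash thoroughly after CM-DiI and expose recipients to the final wash supernatant as a control. As planned, dye carryover could explain the whole result, and I could conclude nothing about membrane exchange.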